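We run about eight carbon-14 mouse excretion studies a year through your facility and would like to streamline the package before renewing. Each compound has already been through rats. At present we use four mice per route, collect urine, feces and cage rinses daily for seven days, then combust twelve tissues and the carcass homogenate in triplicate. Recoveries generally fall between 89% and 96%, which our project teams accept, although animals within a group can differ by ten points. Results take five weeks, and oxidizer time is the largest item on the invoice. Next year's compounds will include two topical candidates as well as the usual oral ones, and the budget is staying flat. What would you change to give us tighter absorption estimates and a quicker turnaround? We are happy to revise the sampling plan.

I'd move effort from tissue combustion into dose accuracy and collection. Since the rat studies should already describe distribution, drop the routine twelve tissues, keeping only any they flagged. Dissolve the whole carcass in alkali and count duplicate aliquots, after checking spike recovery and letting chemiluminescence fade. Combust feces in duplicate, with a third burn only when they disagree.

Collect daily to 72 hours, extending when rat data suggest slow elimination or daily excretion still exceeds 1% of dose. Together these changes should remove most burns, and about three weeks is a reasonable turnaround target.

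Your ten-point spread more likely reflects dosing, collection and biology than counting. Weigh syringes before and after dosing, assay the formulation, and finish with a thorough solvent cage wash. Spend some savings on six mice per group, which narrows the confidence interval by about a third at the same variability. For oral compounds with substantial fecal excretion, include an intravenous group and compare urinary recoveries, since feces alone cannot distinguish unabsorbed dose from biliary excretion.

Add expired-air traps (isopropanol for volatiles, then 1 N sodium hydroxide for CO₂), which need no oxidizer time. Mice can exhale label even when rats barely do, so this might explain some of your missing dose. Drop the traps only after a full-length mouse pilot shows negligible exhalation for that compound, route and dose.

For the topicals, protect the site from grooming and assay washes, covers, tape strips and site skin separately. Sum excreta, cage wash, carcass and exhaled label for absorption, since a few missed percent matter when little is absorbed. Keep seven days available because skin can release material slowly.

On the first compound, freeze the omitted tissues as a fallback.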